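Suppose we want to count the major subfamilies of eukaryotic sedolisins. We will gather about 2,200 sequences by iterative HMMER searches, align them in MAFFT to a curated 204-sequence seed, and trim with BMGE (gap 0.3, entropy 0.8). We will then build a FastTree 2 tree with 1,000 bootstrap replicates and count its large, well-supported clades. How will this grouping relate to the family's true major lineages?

Your count depends on the deepest large divisions in the tree, so the first thing to consider is FastTree's approximate search. It explores fewer topologies than IQ-TREE or RAxML, and because the bootstrap trees use the same search, a consistent bias would not cancel. To change your count, though, it would have to merge or split whole groups of many sequences and do so with strong support. Search shortcuts mostly affect short, weakly supported branches. Major subfamilies separated by many substitutions should be recovered by any of these programs, even if their branching order differs.

The other comparison is between your 2,200 sequences and the 204-sequence seed. Sequences far from the seed may align less well, and every bootstrap replicate inherits those errors. However, sedolisins share a conserved fold and catalytic motifs that anchor the alignment, and iterative searching reaches beyond the starting set. Your BMGE settings remove gappy and highly variable columns while being fairly permissive on entropy, so ample core signal should remain. Trimming may discard subfamily-specific insertions, but the groups should also differ throughout that core. Poor alignment is more likely to misplace a few fragments or divergent sequences than to create or erase a large clade.

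I would expect your large, well-supported clades to correspond well to the true major lineages among the sequenced eukaryotes, and their number to be a reasonable subfamily count. State the size and support thresholds you use, since nested clades can be counted at different depths. The order of the deepest branches and the placement of small, divergent groups will be less certain, but neither undermines the main grouping.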